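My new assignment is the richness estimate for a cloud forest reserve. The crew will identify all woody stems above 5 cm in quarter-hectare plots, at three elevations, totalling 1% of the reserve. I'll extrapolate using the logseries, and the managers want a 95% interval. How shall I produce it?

Nearly all the ground in my answer will be ground nobody visited. For any estimate like that, error comes both from what happened to be missed and from the fitted parameter that carries the projection. Borrowing the variance of a direct count doesn't account for either properly.

The tempting loan here is Fisher's species-count variance, evaluated for the whole reserve. It would leave the managers thinking the total was almost pinned down.

That variance saturates near α ln 2, α being the diversity parameter, with no regard to how few plots we have. From 1%, the actual standard error is some three to five times bigger, even for a true logseries.

So I'll start with observed species s, stems n, plot area a and reserve area A. After testing the fit, I'll solve s = α ln(1+n/α) and obtain ω = aα/n and S = α ln(1+A/ω). With U = S−s, x = a/(a+ω) and X = A/(A+ω), I get Var(S) ≈ U + (U/α−X+x)² × α/(s/α−x). The first term covers chance in the unseen number, and the second covers the fitted parameter. The managers will get S ± 1.96√Var(S), stated as conditional on the model.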